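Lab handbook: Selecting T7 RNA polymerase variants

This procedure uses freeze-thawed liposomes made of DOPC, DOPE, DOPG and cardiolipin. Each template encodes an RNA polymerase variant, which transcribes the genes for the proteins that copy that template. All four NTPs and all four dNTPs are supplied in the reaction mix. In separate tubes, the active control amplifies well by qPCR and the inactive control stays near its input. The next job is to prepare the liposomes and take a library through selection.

Keep the standard membrane. When replication depends on a small molecule made by the encoded enzyme, such as a nucleotide, that product can escape and feed inactive neighbors despite its charge. Such selections call for about 30 mol% cholesterol and a mixing test of separately prepared populations. Here every nucleotide is supplied, and the advantage comes from RNA and proteins, which stay inside intact liposomes.

1. Prepare DOPC, DOPE, DOPG and 18:1 cardiolipin at 50/36/12/2 mol%. This composition supports expression and replication, and RNA polymerase selection works without cholesterol.

2. Premix active and inactive templates 1:1 and encapsulate them at an average below one per liposome. Premixing mimics a library, while dilute loading limits the chance that an inactive template shares an active one's proteins.

3. Freeze-thaw as usual and add DNase outside after the last thaw. This prevents unencapsulated DNA from replicating or being counted.

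4. Take a starting sample, incubate, and take a final sample. Inactivate the DNase before releasing the DNA, so that the templates survive for measurement.

5. Run qPCR specific to each template and calculate A = E^(Ct_start − Ct_end), where E is the amplification factor per cycle. Calculate enrichment as A_active/A_inactive, because selection depends on relative gain. Check also that enough active DNA is recovered to seed another round.

6. If enrichment is poor, lower the DNA concentration and repeat. Two templates sharing one liposome is the first suspect in this system.

7. Load the library under the conditions that worked, then recover and re-encapsulate its DNA for several rounds. Each round multiplies the active-to-inactive ratio by roughly the enrichment factor, so use that value to set the schedule.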